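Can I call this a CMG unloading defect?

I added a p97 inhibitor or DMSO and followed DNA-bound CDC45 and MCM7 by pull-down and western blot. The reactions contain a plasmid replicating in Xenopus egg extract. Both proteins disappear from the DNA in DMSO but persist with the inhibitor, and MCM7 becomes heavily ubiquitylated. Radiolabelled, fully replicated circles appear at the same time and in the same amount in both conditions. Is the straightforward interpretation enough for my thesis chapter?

Yes, your data support failed unloading.

This reading becomes risky when asynchronous cultured cells spend hours in a p97 inhibitor. The drug appears to slow their whole cycle, so the DNA profile looks undisturbed while unfinished forks hold on to CDC45. People working with such cultures need to tag S-phase cells with EdU before dosing and check that their DNA content then increases.

You are replicating a plasmid in egg extract. There is no population of cells spread around the cycle, and you aren't inferring progress from phase fractions. Your gel shows directly that replication finishes on schedule, so an EdU chase would add nothing.

Quantify CDC45 and MCM7 at each time point, including the ubiquitylated MCM7 forms, and normalise to plasmid recovery. Use a reaction without plasmid to assess background binding. Plot the protein signals alongside the completed products, and repeat with an independent extract preparation. Helicase that remains after the circles are finished is the standard evidence that p97 is needed to remove it.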